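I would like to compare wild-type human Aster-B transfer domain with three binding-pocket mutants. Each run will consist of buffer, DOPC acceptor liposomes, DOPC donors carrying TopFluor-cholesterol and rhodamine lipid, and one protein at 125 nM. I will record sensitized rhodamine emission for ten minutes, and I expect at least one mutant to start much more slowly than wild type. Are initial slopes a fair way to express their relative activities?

Yes, initial slopes suit this comparison. They become misleading in this assay when an Aster domain has been premixed with excess steroid inhibitor. Transfer then begins after a delay that grows with dose, and the opening slope suggests more inhibition than is sustained. People doing those experiments should let the steroid stand with the liposomes for two minutes before introducing protein.

Your reactions have no inhibitor in them, so that delay cannot arise. A mutant with a shallower starting slope is transferring sterol more slowly under your conditions.

Divide each trace by its signal before protein addition, look over the curve as you would for any kinetic fit, and fit the early linear decline. Subtract the slope of a protein-free sample to obtain v, then express each mutant as v(mutant)/v(wild type). Keep the protein concentration, lipid concentration and temperature the same throughout, and use one liposome batch for each set of replicates. Go ahead and report those initial-rate ratios as the relative activities.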